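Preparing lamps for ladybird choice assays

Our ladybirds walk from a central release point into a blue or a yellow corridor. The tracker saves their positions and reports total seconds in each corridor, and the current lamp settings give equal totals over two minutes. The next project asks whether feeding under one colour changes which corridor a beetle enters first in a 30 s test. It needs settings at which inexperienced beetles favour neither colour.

1. Calibrate on first entry in 30 s trials. Equal totals apply only to their own window, and they combine entering with staying. Equalising them tends to dim whichever lamp holds beetles longer until it loses the first choice.
2. Show each lamp alone and count the fraction of entrants that leave. A difference warns that time and first entry will disagree. Do not assume that colour effects in bees carry over to ladybirds.
3. Offer both lamps at several ratios, fit the fraction entering blue first against log ratio, and select the 0.5 point. This matters most, because it balances what the project scores.
4. Retest with unused beetles. Require the confidence interval to fit inside a preset margin, since a nonsignificant bias can still be large.
5. Graph the fraction in each corridor every second. Curves that part and then cross expose opposing biases.
6. If time and entry disagree, change colours or use measured control behaviour as the baseline. Further dimming will probably just exchange biases.
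7. Give controls identical light exposure, because exposure alone can shift preference.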